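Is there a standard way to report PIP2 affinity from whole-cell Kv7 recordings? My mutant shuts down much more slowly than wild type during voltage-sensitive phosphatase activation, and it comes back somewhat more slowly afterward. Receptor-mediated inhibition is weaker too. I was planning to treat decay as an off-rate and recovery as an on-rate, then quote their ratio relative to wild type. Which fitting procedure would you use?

Decay speed reflects affinity only when channels equilibrate rapidly with membrane PIP2 or the mutation mainly alters unbinding. Your slower recovery puts both assumptions in doubt. Sluggish exchange could blunt receptor inhibition as well, and your ratio could indicate tighter binding for a channel that actually needs more PIP2.

Get the direction from amplitudes instead. Transfect mutant and wild type with and without PIP5K, matching channel DNA and subunit composition. Measure pA/pF at +40 mV, calculate F = mean with kinase / mean without, and bootstrap the difference in F.

Low basal current, normal surface expression and a larger F that closes the gap with wild type support lower apparent affinity, however slow the decay. Healthy basal current and a smaller F would support your original reading. Incomplete rescue leaves the question open.

Report decay and recovery as two separate half-times, without deriving a dissociation constant. Evidence for such reversals covers very few mutants, and rescue also depends on gating, so test a central claim with diC8-PIP2 titrations on excised patches.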